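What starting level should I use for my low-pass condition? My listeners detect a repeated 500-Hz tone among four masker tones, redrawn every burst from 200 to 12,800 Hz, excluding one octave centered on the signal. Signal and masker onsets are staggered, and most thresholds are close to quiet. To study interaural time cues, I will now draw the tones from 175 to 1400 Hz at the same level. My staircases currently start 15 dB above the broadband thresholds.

Start about 20 dB higher than you do now, and raise the upper limit within safe levels. Otherwise many tracks may begin below threshold.

Density suggests a rise of only 10 log10(5/2), or 4 dB, using octave widths outside the protected band. However, your low thresholds depend on listeners easily separating signal from masker. That ease largely disappears when the random tones occupy three octaves around the signal, even with the protected band intact.

For a better estimate, measure thresholds with four tones within a third of an octave of 500 Hz, keeping level and timing unchanged. Use this energetic reference as your forecast for the co-located low-pass threshold.

Then interleave both ranges in the same listeners and express thresholds relative to quiet. Expect your best listeners to worsen most, which shrinks individual differences. Compute spatial release as co-located minus separated threshold within each range. It may grow greatly, because your broadband masker leaves little masking to remove.

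The 20 dB figure rests on limited evidence, so check it in your first few listeners.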